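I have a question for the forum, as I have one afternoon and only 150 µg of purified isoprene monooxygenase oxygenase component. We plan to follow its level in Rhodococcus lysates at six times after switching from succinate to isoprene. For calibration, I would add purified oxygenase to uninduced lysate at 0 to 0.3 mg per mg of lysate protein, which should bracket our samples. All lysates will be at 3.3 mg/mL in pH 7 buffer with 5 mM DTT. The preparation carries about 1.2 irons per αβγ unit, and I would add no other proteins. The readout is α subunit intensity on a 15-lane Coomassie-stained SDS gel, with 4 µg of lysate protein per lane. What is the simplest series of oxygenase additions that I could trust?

The obvious choice is a short, evenly spaced series, provided band intensity means the same thing in standards and samples.

The low iron content would matter for activity, but SDS denatures the protein and Coomassie stains the polypeptide whether or not it held iron. The missing partner proteins are equally irrelevant. DTT, iron and oxygen can damage proteins during incubation, but these mixtures can go straight into sample buffer.

Saturation could conceal a real rise. However, the top standard contains 0.3 × 4 = 1.2 µg of oxygenase per lane. With α making up roughly half, that is 1.2 × 0.5 = 0.6 µg in the band, normally within Coomassie's useful range. Weak early induction is more likely to be missed, so an unchanged band would mean only that any increase is below detection.

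A host protein migrating with α would also contribute signal. The uninduced lysate accounts for constant background, though not for another protein induced by isoprene. That remains a risk which no spacing of standards can remove.

Material is not limiting. A 10 µL lysate aliquot contains 10 × 3.3 = 33 µg of protein, so multiplying by 0, 0.1, 0.2 and 0.3 gives additions of 0, 3.3, 6.6 and 9.9 µg. Duplicates consume 2 × (3.3 + 6.6 + 9.9) = 39.6 µg of the 150 µg available. Eight standards, six samples and a ladder occupy 8 + 6 + 1 = 15 lanes, avoiding comparisons between gels.

The series to use is therefore 0, 0.1, 0.2 and 0.3 mg per mg, in duplicate. Bring each standard, and 10 µL of each time point, to 82.5 µL in sample buffer, heat, and load 10 µL, giving 33 × 10/82.5 = 4 µg of lysate protein. Fit α intensity against added oxygenase with a free intercept. A nearly linear calibration is very likely, with the earliest time points least certain. The one precaution is to check on the same gel that the β band, if resolved, rises in step with α.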